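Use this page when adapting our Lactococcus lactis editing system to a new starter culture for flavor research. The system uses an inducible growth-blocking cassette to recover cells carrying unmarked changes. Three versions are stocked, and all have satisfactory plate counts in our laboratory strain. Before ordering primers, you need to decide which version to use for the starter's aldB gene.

1. Sequence every version, including its repressor. In oral streptococci, a single residue can decide between thousandfold selection and none in a related host.
2. Insert all three at aldB in the starter. Their laboratory-strain counts may hide differences, and streptococcal figures cannot predict lactococcal performance.
3. Plate dilutions of several clones with and without inducer. Choose a version with at least thousandfold lower induced CFU/mL and normal uninduced growth, so that edited cells are findable.
4. If none reduces counts, try other variants and a second locus, because additional screening is impractical.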